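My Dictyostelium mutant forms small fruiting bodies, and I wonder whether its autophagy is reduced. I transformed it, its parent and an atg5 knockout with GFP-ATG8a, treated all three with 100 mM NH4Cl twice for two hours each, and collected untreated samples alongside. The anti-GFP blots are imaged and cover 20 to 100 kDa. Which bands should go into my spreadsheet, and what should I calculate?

The standard approach is to score free GFP near 27 kDa, and its weakness is that it misses any product in which GFP stays attached to a second fluorophore. That matters with RFP-GFP-ATG8a, which can yield a joined 54 kDa fragment and no visible free GFP. Your construct is GFP-ATG8a, so there is no second fluorophore, and free GFP is the right readout.

Choose an unsaturated exposure. In each lane, measure free GFP and the uncleaved fusion, which should run a little above 40 kDa, and subtract local background from both. Enter free GFP / (free GFP + GFP-ATG8a) in your spreadsheet.

Check first that the treated parent gives a clear GFP band and that this band is reduced in the atg5 knockout. The untreated samples will show how much the NH4Cl helped the fragment accumulate. Then compare the treated mutant with the treated parent across independent cultures. A consistently smaller fraction supports reduced autophagic degradation, although the number is a comparative index and should not be reported as a rate.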